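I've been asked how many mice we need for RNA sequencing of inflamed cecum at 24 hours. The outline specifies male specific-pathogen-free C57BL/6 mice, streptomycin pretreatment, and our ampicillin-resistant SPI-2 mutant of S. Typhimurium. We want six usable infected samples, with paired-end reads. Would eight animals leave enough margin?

Spare animals cover occasional failures, but I am counting every colonized host as a responding one. A shared treatment that reshapes the resident community could mute the response in nearly all of them at once.

Streptomycin can do just that with this mutant: plenty of bacteria, SPI-1 intact, and scarcely any colitis on day one. The trigger isn't known. I could end up sequencing eight largely quiet ceca.

So I'll settle the pretreatment before the number. Ampicillin is more reliable, with about a hundred times the day-one lipocalin-2, though our colony may differ. I'll pilot 20 mg of the sodium salt in 50 µL sterile water, gavaged 24 hours before 5 × 10^7 CFU. Then I'll size the order from how consistently mice rise from a low baseline to well above 200 ng/g and show cecal inflammation.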